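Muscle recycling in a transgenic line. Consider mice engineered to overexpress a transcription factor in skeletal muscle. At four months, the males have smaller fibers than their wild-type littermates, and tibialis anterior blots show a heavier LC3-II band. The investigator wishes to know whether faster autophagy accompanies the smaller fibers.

Reading the heavier band as faster autophagy could get the direction backward, because poor clearance also increases LC3-II. Colchicine separates these explanations by interrupting autophagosome turnover.

Each genotype receives two intraperitoneal injections of vehicle or 0.4 mg/kg colchicine, 24 hours apart, with harvest a day after the second. Samples are blotted together and normalized to a loading control. Flux is the treated mean minus the vehicle mean, and the genotype-by-colchicine interaction tests whether it differs.

The essential preliminary is to demonstrate accumulation in the colony's fed wild types. It usually occurs, making fasting unnecessary, but it has not appeared in every laboratory. Its absence leaves basal flux unresolved and never justifies a larger dose, as 0.6 mg/kg can cause death.

When this check fails, or induced flux is of interest, parallel groups are fasted during treatment. Their results apply only to the induced state. Since two days of fasting can cost a fifth of body weight, investigators must secure explicit approval, maintain water, and closely monitor a pilot to find the shortest effective fast.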